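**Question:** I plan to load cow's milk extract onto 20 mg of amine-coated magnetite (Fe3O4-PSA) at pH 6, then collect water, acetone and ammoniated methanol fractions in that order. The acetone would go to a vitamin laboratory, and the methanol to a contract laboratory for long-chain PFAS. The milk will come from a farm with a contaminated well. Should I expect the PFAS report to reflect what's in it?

**Best answer:** You're letting one portion speak for the whole sample after diverting another. That misleads whenever the rule for dividing them also sorts the thing you want to measure.

Geneticists meet this logic when they drop very common variants before estimating adaptation. In genomes that don't recombine, those variants reveal harmful mutations riding along with good ones, so dropping them inflates the estimate.

Your diverted portion is the acetone, and your error runs downward. Expect a low or negative report, which could wrongly clear the farm.

A weak anion-exchange cartridge would keep PFAS through an organic wash, but don't assume that of Fe3O4-PSA. Its grip appears to be partly hydrophobic, and plain acetone releases long-chain PFAS in 30 seconds with no base. The later methanol probably holds only what's left, although that split is inferred.

Give the vitamin laboratory its own portion of milk. For PFAS, freeze and filter out the fat before loading, then sonicate the particles in 2 mL of acetone for 30 seconds. Send that acetone to the contract laboratory in polypropylene, with no PTFE cap liners.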